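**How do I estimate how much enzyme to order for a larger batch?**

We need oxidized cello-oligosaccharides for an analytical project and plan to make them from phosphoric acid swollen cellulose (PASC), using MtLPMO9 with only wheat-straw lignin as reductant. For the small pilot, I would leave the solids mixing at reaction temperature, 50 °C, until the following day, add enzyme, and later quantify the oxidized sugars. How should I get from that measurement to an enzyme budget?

**Best answer:** Settle the order of addition first, because the whole budget rests on the pilot yield. When this lignin and PASC spend 24 hours together at 50 °C before MtLPMO9 is added, less oxidized sugar forms, even if you remove nothing. Your pilot could make the enzyme seem less productive than it is and lead you to buy too much. Experience differs between labs, so build a check into the pilot.

1. Prepare three reference reactions with 2% w/v PASC. Add unsoaked lignin to 10 mg/mL together with 25 mg enzyme per gram of PASC.

2. Prepare three more with the same amounts, following your proposed advance mixing. Begin these a day earlier so that all six receive the same enzyme stock in one session.

3. Make no-enzyme blanks for each schedule.

4. Incubate for 24 hours at 50 °C and 1100 rpm, counting from enzyme addition. Stop and analyse all samples identically, then subtract the matching blanks.

5. Choose the schedule. If advance mixing reduces yield beyond the spread of the replicates, discard it. Keep it only if it equals or exceeds the reference.

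6. For the chosen schedule, divide the amount of oxidized sugar by the milligrams of enzyme used. Your first estimate is then: enzyme required in mg = target amount of product ÷ (product per mg enzyme × fraction recovered in purification). Scale the PASC, lignin and volume in proportion.

7. Confirm the yield at an intermediate volume, since mixing and oxygen supply change with the vessel.

Don't borrow a yield obtained with 1 mM ascorbate, as isolated lignin is expected to give less on PASC. Don't soak and rinse the lignin to get a cleaner product, either. A day's soak at 50 °C, removal of the liquid and two washes together leave you with only traces of oxidized sugar.

Base the order on the confirmed yield, and put simultaneous addition on the batch sheet unless advance mixing passed step 5.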